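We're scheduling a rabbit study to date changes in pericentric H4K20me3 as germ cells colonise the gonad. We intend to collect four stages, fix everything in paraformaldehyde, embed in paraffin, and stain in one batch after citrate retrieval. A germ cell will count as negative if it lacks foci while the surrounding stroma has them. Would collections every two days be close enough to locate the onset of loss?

Before choosing an interval, look at how you define a negative: it borrows its assurance from a different cell population. Cells can differ in how well a target shows up after processing, and that difference can itself change during development. A time course may then chart detectability.

If rabbit germ cells pass through such a phase while the stroma stains steadily, you would assign a date to a loss that never occurs. Closer sampling wouldn't expose the mistake.

I can't say that rabbits do this. In E11.5 mouse germ cells, however, H4K20me3 is reduced but can falsely look absent after routine fixation, even with citrate retrieval. Extra fixation preserves the signal, for reasons not yet established.

So put a pilot first in the calendar, at the stage of gonad entry. Compare your planned slides with ones post-fixed for 30 minutes at 37 °C, reasonably in 4% paraformaldehyde, keeping retrieval for both because they are paraffin. Leave some gonads unfixed for nuclear spreads that day. Set your interval around a loss only if post-fixed sections and spreads both show one.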